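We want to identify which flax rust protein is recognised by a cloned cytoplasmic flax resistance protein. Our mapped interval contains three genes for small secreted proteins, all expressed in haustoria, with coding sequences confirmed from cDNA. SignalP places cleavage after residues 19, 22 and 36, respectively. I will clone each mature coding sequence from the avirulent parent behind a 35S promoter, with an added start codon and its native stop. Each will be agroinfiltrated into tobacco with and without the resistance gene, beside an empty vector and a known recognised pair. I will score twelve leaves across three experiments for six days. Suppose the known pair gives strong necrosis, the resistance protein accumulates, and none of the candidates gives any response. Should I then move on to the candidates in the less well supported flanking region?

Your known pair would show that the leaves, the Agrobacterium and the scoring period can deliver necrosis, and twelve leaves across three experiments make bad luck unlikely. Accumulation of the resistance protein removes another easy explanation, though it does not prove that the protein works in tobacco. You are also using the avirulent alleles and confirmed cDNA sequences, so the wrong allele or a misplaced intron is not much of a worry.

None of that shows that the leaf contains the protein the rust delivers. Removing the signal peptide is sensible for a cytoplasmic receptor, but your cDNA confirms only the coding sequence, while the start of each mature protein is a prediction. Cleavage after 19 or 22 residues is typical. Cleavage after 36 is possible, but it is long for a fungal signal peptide, and SignalP is better at recognising secretion signals than at placing their exact ends.

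What if the third protein is really cut near residue 22? Your construct would then lack its first fourteen residues. In a small effector, those could include part of the recognition surface, a structural strand or a cysteine needed for folding. The product might be unrecognisable or quickly degraded, and the leaf would stay as green as it would with an irrelevant gene. Every replicate would repeat the error while every control behaved perfectly. You would then search the flanks having already discarded the right gene.

I cannot say that the prediction is wrong, but your mapping favours this interval, and testing the doubt takes only a few primers and some weeks. I would stay with these candidates for one more round. Remake the third with earlier starts, including one just after its hydrophobic core, keeping the native stop. Alongside it, blot tagged copies of all three candidates to check accumulation, while relying on the untagged versions for necrosis because tags can disturb recognition. If the proteins accumulate and the longer forms also do nothing, the flanking region becomes the better investment.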